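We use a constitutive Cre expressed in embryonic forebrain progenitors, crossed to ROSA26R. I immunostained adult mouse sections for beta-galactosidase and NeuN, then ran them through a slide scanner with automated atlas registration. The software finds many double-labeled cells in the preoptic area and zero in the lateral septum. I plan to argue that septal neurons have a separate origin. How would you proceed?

Automated counting cannot find descendants that lack label. Start by establishing that Cre acts efficiently before septal neurons are born, as good drivers give ROSA26R labeling in most adult forebrain neurons.

Because your argument needs absence, also scan age-matched, level-matched sections from a Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross, which reports neurons but not progenitors. Septal signal there alone implicates ROSA26R. It apparently misses some neurons in Fgf8-CreER and Fgf17-CreER lineages, including in late embryos, for undetermined reasons. Those observations are qualitative and other labs' results are mixed, so let your own comparison decide.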